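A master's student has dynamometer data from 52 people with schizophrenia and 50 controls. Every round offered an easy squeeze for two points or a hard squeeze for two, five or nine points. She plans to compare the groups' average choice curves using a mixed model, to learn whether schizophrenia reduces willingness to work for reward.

**What should she look for before fitting?**

She should tally participants who never chose easy, by group. They may be roughly threefold more frequent among patients, although findings vary and only her tally will tell.

**Why does that matter?**

With a fraction p always choosing hard and the others at rate f, the mean is p + (1 − p)f. Patients can therefore seem keener at two points while a nine-point shortfall disappears. Random effects may capture this poorly.

**What should she report?**

She should give those tallies and the comparison both including and excluding these participants, since removal itself lowers the means.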